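When SKA2 calls SNPs among closely related bacterial isolates from short reads at about 20× depth, its default minimum k-mer count of 5 can discard most true variants. With simulated 150 bp reads from Streptococcus pneumoniae and Mycobacterium tuberculosis at k = 31, it loses roughly 60–70% of them. Missed SNPs shorten raw distances, so isolates look too similar and could be falsely linked.

The threshold is meant to remove sequencing errors, but at this depth it also removes real split k-mers. K-mer coverage is lower than read depth, averaging at most depth × (L−k+1)/L for read length L, and quality filtering reduces it further.

Under those conditions, lower the count to 3. This restores recall to about 90%, on a par with read mapping by Snippy, and false SNPs are rare. The size of the loss and recovery isn't established for real reads, other read or k-mer lengths, or shallower sequencing, so let your own counts decide the value.

The default is right for good short reads at about 60×, where simulated recall is around 95%, and the count filter doesn't apply to assemblies. A default run also suffices to rule out a link when a pair is already well above your SNP cutoff, because recovered SNPs only add distance. Whatever the threshold, SKA2 misses closely spaced SNPs, so tuning won't fix its poor recall between distant isolates.

Before building, run `ska cov` on your shallowest isolates at your chosen k. A coverage peak above 5 doesn't by itself show that the default is safe, so at about 30× or less, use the output to pick a lower cutoff to try. The fitted cutoff is one starting point, and the trough between the error and coverage peaks is another that may be more sensitive.

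Build a few isolates at both 5 and the lower cutoff, then compare their distances, missing sites and `ska nk` split k-mer totals. Totals that overshoot genome size suggest errors or contamination, while totals that stay short call for deeper sequencing or a cross-check by mapping. Adopt the lower cutoff if missing sites fall and totals approach genome size.

Then rerun `ska build` on all your reads with `--min-count` set from the observed k-mer counts, and compute your distances from that build.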